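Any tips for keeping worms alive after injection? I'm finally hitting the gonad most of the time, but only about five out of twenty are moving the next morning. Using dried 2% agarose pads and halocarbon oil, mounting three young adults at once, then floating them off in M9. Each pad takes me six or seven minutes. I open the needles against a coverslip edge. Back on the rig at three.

They're most likely drying out. Six or seven minutes on a dried pad is a long time, even under oil. At three, mount one worm at a time and aim to have it back in liquid within one or two minutes. Get the needle flowing and in focus before you mount, cover the worm fully with oil, and add buffer as soon as you've injected. Go back to three per pad once you can finish them all in that time.

The next suspect is the needle, since breaking against a coverslip easily leaves a wide, blunt tip. Brush the edge very gently with pressure applied and stop at the first flow. Enter at a shallow angle, around 15 to 30 degrees, and stop filling once the liquid has spread along the gonad arm. Pull several spares so you won't be tempted to persist with a bad one.

The casualties will tell you which it is. Shrunken, wrinkled, stiff worms have dried, while gut or gonad spilling from the wound means a large tip or too much pressure. For a direct check, leave five uninjected worms on a pad for seven minutes and five for two, then recover them as usual. Deaths only in the slower group confirm drying. If both do well, work on the needle.

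M9 is fine for recovery. Let the worms float free without prodding, wait until they start moving, then transfer them with an eyelash to a drop beside the lawn on a seeded plate, carrying as little oil as possible. Keep them at 20°C.

If they still shrivel within a couple of minutes, breathe on the pad before mounting or make thinner ones, which draw out less water. Before you start, move well-fed young adults to an unseeded plate for a few minutes, because bacteria-free worms stick on the first try. Fifteen or more survivors out of twenty is a realistic target.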